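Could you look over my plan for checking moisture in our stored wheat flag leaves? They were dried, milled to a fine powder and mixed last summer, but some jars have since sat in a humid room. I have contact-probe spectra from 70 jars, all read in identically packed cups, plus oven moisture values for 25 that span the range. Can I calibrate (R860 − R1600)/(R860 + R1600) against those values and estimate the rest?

Yes, you can. That index needs extra care with intact blades, whose undersides read wetter through higher near-infrared and lower 1600 nm reflectance, even though the strong water bands suggest the opposite. Tissue structure or composition is probably responsible. For whole leaves, I would check the index on each surface or use model-fitted water thickness.

Your milled, mixed samples have no upper or lower surface. Regress oven moisture on the index, inspect the residuals, and estimate error by leaving out one jar at a time. If that error is acceptable, predict the remaining 45.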